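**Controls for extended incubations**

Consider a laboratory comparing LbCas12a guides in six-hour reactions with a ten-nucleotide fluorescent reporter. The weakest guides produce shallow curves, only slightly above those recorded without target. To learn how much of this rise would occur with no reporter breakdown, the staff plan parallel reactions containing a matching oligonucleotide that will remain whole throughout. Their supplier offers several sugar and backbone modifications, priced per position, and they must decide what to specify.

The specification should be locked nucleic acid (LNA) at all ten positions. Despite their reputation for nuclease resistance, fully 2′-O-methyl and fully phosphorothioate reporters remain substrates for activated LbCas12a. Their rising fluorescence would inflate the background and understate guide activity. Partial LNA substitution affects the speed and site of cleavage, but even good designs can yield fragments within hours.

Protection has not been consistent across laboratories and should be confirmed before use. Combine 50 nM each of enzyme and an efficient guide with 20 nM target at 37 °C. Follow candidate and DNA reporters separately at 200 nM, with and without target, beyond six hours. The cleaved fraction is (F − F0)/(Fmax − F0), where F and F0 are the signals with and without target, and Fmax comes from equimolar, fully digested DNA bearing the same labels. It should remain within noise of zero while the DNA signal climbs.

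Finally, sample a 500 nM reporter reaction over time, stopping aliquots at 65 °C for 10 minutes. A 20 percent polyacrylamide, 8 M urea gel should show only full-length material.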